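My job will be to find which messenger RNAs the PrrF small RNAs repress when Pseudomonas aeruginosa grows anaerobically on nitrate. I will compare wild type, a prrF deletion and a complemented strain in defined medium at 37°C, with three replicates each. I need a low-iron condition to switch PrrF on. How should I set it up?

The obvious objection is a second mutation in the deletion strain, but complementation covers that. What bothers me is that my inducing condition takes away part of the cell's working machinery. If I push a system until it can barely function, it may never carry out the programme I want to study.

Respiring nitrate takes a lot of iron, so cells given none probably lack the means to induce PrrF. My wild type would then resemble the deletion, and I would wrongly decide that PrrF has no anaerobic targets. Pre-starving seems unlikely to help.

I must remember that omission can give near-arrest and low cellular iron with almost no rise in PrrF or pvdS. Sequestering Fe(II) with calprotectin in replete medium can turn both on strongly while growth continues. Other groups' results are mixed, so I will establish this in our wild type first.

I will preculture with metals, dilute to OD600 0.05 in medium with 5 µM Fe(II) and 1 mM calcium, and try 0, 10 and 20 µM calprotectin for eight hours. All three strains will then get the lowest dose at which PrrF goes up and colony counts keep increasing.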